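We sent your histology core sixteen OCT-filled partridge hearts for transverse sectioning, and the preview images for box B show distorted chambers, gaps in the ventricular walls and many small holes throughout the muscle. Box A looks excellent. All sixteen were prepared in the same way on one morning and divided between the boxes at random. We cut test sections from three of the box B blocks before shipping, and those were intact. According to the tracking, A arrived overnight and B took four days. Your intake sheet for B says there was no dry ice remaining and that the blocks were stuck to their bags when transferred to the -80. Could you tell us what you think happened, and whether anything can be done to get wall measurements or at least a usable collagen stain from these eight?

Box B almost certainly thawed after its dry ice ran out, then refroze slowly in our -80. Softened OCT explains the sticking and distorted chambers, while ice crystals explain the holes and probably the gaps. Your intact test sections and box A argue strongly against a preparation fault.

Unfortunately, wall measurements from these eight won't be reliable, and re-embedding cannot restore their dimensions. We can cut deeper into the best two blocks to look for better preservation, but I wouldn't pool their measurements with A.

Collagen is more promising because it tolerates thawing comparatively well. I'd try 12 to 16 µm sections on charged slides, dried thoroughly, fixed in formalin and stained with picrosirius red for an hour alongside a box A control. If they fall apart, we can thaw one block in cold formalin and process it to paraffin. Either route may show scarring and collagen distribution, but area percentages will be suspect even with the holes excluded.

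Please keep your three sets of test sections, as they may be measurable if cut at a suitable level. Because allocation was random, box A also remains an unbiased sample. For future shipments, send early in the week with five days of dry ice.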